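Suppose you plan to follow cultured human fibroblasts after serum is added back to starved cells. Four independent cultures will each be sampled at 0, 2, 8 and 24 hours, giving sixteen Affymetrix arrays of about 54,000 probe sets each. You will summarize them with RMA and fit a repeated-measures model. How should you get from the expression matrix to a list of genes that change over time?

An array's summarized values can carry an error whose size depends on intensity, even after RMA. Write each log2 value as

x = true expression + b(intensity) + noise,

where b is a smooth curve belonging to that array. A repeated-measures model removes what samples from one culture share, but each hybridization has its own b. Differences among these curves inflate variance, conceal responses and create false ones. The remedy follows from estimating each curve.

1. You need a common baseline. Drop the control probe sets, leaving N rows, and let r be each row's mean across arrays after trimming 25% from each end.

2. Subtracting that baseline cancels true expression for unchanged genes. For each array, plot M = x − r against A = (x + r)/2, and make the equivalent plots between time-point means. Continue only if the trends curve away from zero.

3. Responding genes would pull on a fitted curve, so you need one shared set with stable ranks. One option is to rank rows within arrays, drop the (N − 5000)/4 with the greatest rank variance, and repeat on the re-ranked survivors for four rounds in all. The remaining 5,000 give smooth fits, whereas 500 give erratic ones.

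4. For each array, fit a lowess curve f(A) to M on this set, with span 0.25. Confirm that it follows the points, and move toward 0.5 if they cover the intensity range unevenly.

5. Interpolate to every probe set and calculate x − f(A).

This is global rank-invariant set normalization. It can add hits or, without a fold-change cutoff, eliminate most of them. If the curvature is technical, as is likely, hits that depended on it were false. Flatness comes from the fit itself, so compare replicate variance, known serum-response genes and hit lists before and after, and check important changed calls by externally standardized qPCR. Fit the time-course model to corrected values when the original plots curve, and to ordinary RMA values otherwise.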